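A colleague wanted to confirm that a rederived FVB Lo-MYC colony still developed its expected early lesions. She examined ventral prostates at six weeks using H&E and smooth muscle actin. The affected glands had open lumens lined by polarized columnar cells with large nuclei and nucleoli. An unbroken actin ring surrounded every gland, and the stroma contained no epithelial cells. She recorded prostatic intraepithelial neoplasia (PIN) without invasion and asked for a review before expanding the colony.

Her reading is sound. The actin stain becomes misleading in this model when someone takes a missing sheath as proof of carcinoma. Cribriform lesions often lose nearly all their muscle while keeping basal cells, so a firm diagnosis of invasion then requires both infiltration and complete absence of keratin 5 or p63. Those lesions also give rise to microinvasive buds, which are easy to overlook because they are less atypical than PIN.

Here, however, every gland has a continuous ring. There is no bare border to interpret and no epithelium in the stroma to classify, so a basal stain would have no candidate lesion to resolve. Polarized columnar cells around open lumens fit ordinary PIN, and the striking nucleoli are just what that stage should show.

The timing agrees as well. This line develops ventral PIN by about four weeks, with occasional cribriform lesions from eight weeks and microinvasion at around a year. She can file the result as written and proceed with breeding on the strength of the slides she has.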